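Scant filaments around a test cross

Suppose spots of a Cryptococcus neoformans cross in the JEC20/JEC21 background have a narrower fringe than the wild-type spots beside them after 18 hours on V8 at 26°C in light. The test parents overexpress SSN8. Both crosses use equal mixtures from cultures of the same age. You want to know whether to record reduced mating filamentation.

A narrow fringe is misleading when a cross has lost the repressor Ssn8. In serotype D on V8 in light, those deletion crosses filament before wild type and then show less fringe at 18 hours. Results on that reversal differ between labs, so anyone scoring a deletion should check their spots against early onset and the sparse interior of a diluted spread.

Your parents overexpress the repressor. Extra Ssn8 reduces pheromone induction and filamentation, and ordinary plates reveal that reduction. Whether the deletion's thin fringe comes from a response that finishes early or from agar invasion and altered walls, it follows from losing Ssn8, which these cells have not done. Here the narrow fringe points in the same direction as the underlying response.

Score the plates in the usual way. Photograph the test spots with their wild-type neighbors, and record that SSN8 overexpression reduces mating filamentation.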